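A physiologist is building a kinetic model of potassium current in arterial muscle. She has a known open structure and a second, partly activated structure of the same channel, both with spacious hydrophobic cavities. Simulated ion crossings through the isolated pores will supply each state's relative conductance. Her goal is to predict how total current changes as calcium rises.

Release all protein position restraints, relax both pores without voltage for at least 200 ns until stable, and count crossings unrestrained. The reason follows from where crossings originate. Current is I = Ne/t, for N net crossings of charge e in time t. N depends on cavity hydration, which depends on helix spacing and rotation. Fixing the backbone can therefore lock in water and inflate N. Total current weights each state's current by its occupancy, so the model inherits that error. Treat the second state as non-conducting if its relaxed hydration and current both lie far below the open pore's.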